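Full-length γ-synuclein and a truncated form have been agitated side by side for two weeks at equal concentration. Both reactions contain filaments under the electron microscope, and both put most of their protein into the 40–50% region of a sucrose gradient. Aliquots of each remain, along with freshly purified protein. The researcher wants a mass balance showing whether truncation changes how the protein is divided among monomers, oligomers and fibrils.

Write each reaction as four mass fractions, M + L + D + F = 1, representing monomer, light oligomer, dense oligomer and fibril. The deep sucrose collects D + F, so identical profiles can conceal different fibril contents. Micrographs cannot weigh the two terms.

Thirty minutes at 100,000g in buffer without sucrose divides the mixture differently, removing F while leaving D dissolved. Perform that spin first on unsonicated material. The ratio of supernatant to starting concentration is s = M + L + D, which gives F = 1 − s.

Promptly sediment this supernatant through a 10–50% sucrose step gradient for four hours at 113,000g. With fibrils gone, the deep layers represent D alone. Quantify every fraction, allowing for volume, and check recovery. The proportion in the zone marked by fresh monomer is m = M/s. It follows that M = sm and L + D = s(1 − m).

The derivation assumes a fibrillar pellet and a fibril-free supernatant, so verify both microscopically. Substantial D is known chiefly from one variant, so determine it separately for each construct.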